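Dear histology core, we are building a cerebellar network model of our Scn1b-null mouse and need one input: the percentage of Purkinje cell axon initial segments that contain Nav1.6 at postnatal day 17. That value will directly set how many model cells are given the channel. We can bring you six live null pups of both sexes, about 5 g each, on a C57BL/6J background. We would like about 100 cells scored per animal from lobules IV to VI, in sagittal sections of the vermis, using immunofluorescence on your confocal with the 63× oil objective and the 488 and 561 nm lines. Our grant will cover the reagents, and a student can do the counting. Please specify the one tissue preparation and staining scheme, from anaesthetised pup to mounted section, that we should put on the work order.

Because your percentage goes straight into the model, any initial segment that contains Nav1.6 but fails to stain becomes a cell wrongly denied the channel. Our first concern is therefore whether the routine preparation, 4% paraformaldehyde with overnight postfixation, is safe. Sodium channel epitopes in the dense initial segment scaffold are sensitive to crosslinking, and if loss of β1 lowers channel density, masking could turn weak positives into negatives. Antigen retrieval might recover them, but unevenly. Unfixed tissue avoids masking at the expense of the morphology needed to trace axons, so light fixation is the better compromise. A 5 g pup is small but quite practical to perfuse.

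Next is the denominator. With two laser lines, calbindin is tempting, but it doesn't delimit the initial segment. Ankyrin G does so without relying on Nav1.6 staining, and Purkinje somata are recognisable by their size and position. Truncated segments are manageable too, since your student can use confocal stacks to select complete ones before viewing the Nav1.6 channel.

For the work order, deeply anaesthetise each P17 pup and perfuse transcardially at about 1 to 2 mL per minute, briefly with PBS and then with 10 mL of cold, fresh 1% paraformaldehyde in phosphate buffer. Postfix the cerebellum in the same solution for one hour on ice, wash, sink in 30% sucrose at 4°C and freeze in OCT. Cut 25 µm sagittal vermis sections onto charged slides. Block for one hour in 10% goat serum with 0.3% Triton X-100, then incubate overnight at 4°C with rabbit anti-Nav1.6 and mouse anti-ankyrin G, typically at about 1:200 each. Wash, apply goat anti-rabbit Alexa Fluor 488 and subclass-specific goat anti-mouse Alexa Fluor 568 at 1:500 for two hours, wash again and mount in antifade under number 1.5 coverslips.

We are fairly confident in this scheme. Please add one wild-type littermate to be processed alongside, where nearly all Purkinje initial segments should label, so that a low count in the nulls can be distinguished from weak staining.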